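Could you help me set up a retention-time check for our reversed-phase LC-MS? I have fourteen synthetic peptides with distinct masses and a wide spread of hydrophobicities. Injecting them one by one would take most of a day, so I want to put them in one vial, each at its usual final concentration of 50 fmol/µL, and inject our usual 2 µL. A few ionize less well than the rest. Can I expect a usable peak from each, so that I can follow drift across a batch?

Yes, you can. Combining peptides is a concern in antibody assays, where they divide a fixed, saturating amount of coating in one ELISA well. Such a well typically reads lower than the serum's best peptide would alone, and positives can be lost. The outcome varies among laboratories, so those mixtures need comparing with individual wells.

Your peptides each keep their full concentration, the column separates them before detection, and no antibody has to bind a shared surface. You can prepare the standard in the ordinary way.

1. Calculate each stock volume as the final concentration times the final volume, divided by the stock concentration. For 1 mL at 50 fmol/µL, you need 5 µL of each 10 pmol/µL stock.
2. Combine the fourteen portions in a low-binding tube and bring the volume to 1 mL with your normal injection solvent. A 2 µL injection will deliver 100 fmol of each peptide, just as an individual injection would.
3. Freeze single-use aliquots so that every batch starts with the same material.
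4. Equilibrate the column, run a blank, and inject the standard using the gradient and column temperature intended for your samples.
5. Extract an ion chromatogram for each expected m/z, and confirm the assignment from its charge state and fragments. The poorer ionizers will give smaller peaks, as they do alone.
6. Make several replicate injections. Use the mean apex times as your references, and set acceptance windows from their scatter and the needs of your method.
7. Inject the standard at the start and end of each batch and at regular intervals between. Plot each peptide's observed time minus its reference time against injection number.

Make up the single vial with all fourteen peptides and use it for your next batch.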